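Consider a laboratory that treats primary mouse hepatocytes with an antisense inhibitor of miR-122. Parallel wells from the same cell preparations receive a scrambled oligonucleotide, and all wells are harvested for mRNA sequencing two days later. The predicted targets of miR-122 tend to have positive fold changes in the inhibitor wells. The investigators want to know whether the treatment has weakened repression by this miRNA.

The meaning of elevated targets depends on what they are compared with. When they are compared with other genes inside one profile, elevation does not show that a miRNA is unusually scarce. Such sets tend to have long, GC-poor 3′UTRs and may sit high for reasons of their own.

Here the scrambled wells let each gene serve as its own reference. Its fixed properties appear on both sides of the comparison, so the conventional reading applies, and a selective rise indicates relief from repression.

The analysis proceeds in four steps.

1. Retain adequately expressed genes, and estimate each one's log2(inhibitor/scrambled), accounting for cell preparation.
2. Identify the conserved miR-122 targets with TargetScan.
3. Test whether their fold changes exceed those of the other expressed predicted targets, using a one-sided Wilcoxon rank sum test.
4. Repeat with unrelated seed families and random sets of equal size.

If miR-122 targets rise and the comparison sets do not, conclude that the inhibitor reduced miR-122 activity. Any effect confined to translation will be invisible in these data.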